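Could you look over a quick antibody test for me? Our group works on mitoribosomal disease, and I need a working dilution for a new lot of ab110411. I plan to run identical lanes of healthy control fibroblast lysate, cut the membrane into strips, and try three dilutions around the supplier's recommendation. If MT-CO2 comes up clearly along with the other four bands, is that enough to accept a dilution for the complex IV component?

That is enough. MT-CO2 becomes misleading when it is used to judge complex IV in cells such as MRPL42-deficient fibroblasts, where the band stays normal despite low enzyme activity. Your lysate is from healthy cells and you are assessing no deficiency, so this titration needs neither a COX4 blot nor an activity assay. Give all strips the same incubation time, secondary antibody and exposure. Then choose the most dilute condition that gives five clear, unsaturated bands with little background, and record it with the lot number.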